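Dear student,

It is easy to read a flat drug-receptor assay as proof that nothing is happening. But a receptor may press the accelerator and brake on the messenger cAMP together, leaving its level unchanged. Block one pathway and the other appears. Any readout that adds opposing actions can pass off activity as silence.

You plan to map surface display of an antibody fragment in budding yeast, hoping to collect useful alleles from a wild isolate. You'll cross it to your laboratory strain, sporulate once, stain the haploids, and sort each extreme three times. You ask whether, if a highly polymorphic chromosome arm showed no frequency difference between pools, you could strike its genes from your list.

That arm is tested in long pieces, each reporting only the balance of its contents. An allele improving display is your accelerator, and a linked one reducing it is your brake. In theory, equal and opposite alleles that recombine in 5% of spores each show just a tenth of their effect. You might discard the very allele you want. You could conclude only that the arm has no detectable net effect.

Having no selective blocker, you must let crossovers do the separating. Intercrossing before selection can turn up loci that were previously invisible, probably because such pairings are common, whereas sorting harder mostly deepens known signals. Put your spare weeks into two further rounds of random bulk mating and sporulation, with large, unselected populations. Other groups have had mixed outcomes, so sort both generations alike and check whether flat regions resolve into reproducible neighbouring peaks of opposite sign.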